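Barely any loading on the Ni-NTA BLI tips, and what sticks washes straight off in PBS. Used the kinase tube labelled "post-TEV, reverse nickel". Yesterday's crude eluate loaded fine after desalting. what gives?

That tube almost certainly has no His tag. TEV cuts it off, and the reverse nickel step removes the free tag, uncut protein and His-tagged TEV, so you have collected exactly the kinase that does not bind nickel. Yesterday's eluate loaded because it was still tagged. The little signal you see now is weak nonspecific binding, and your tips and PBS are probably fine.

The quickest fix is to go back to uncleaved material. Desalt it to remove imidazole, or preferably run SEC, since contaminants in a crude eluate will load too. Start at 10 to 20 µg/mL in PBS with 0.02% Tween 20, load to about 1 nm, and let the baseline settle for a few minutes. Make sure it was set aside before TEV was added.

If only cleaved kinase is left, biotinylate it and use streptavidin tips. Use NHS-PEG4-biotin at about one to three moles per mole of protein for 30 minutes at room temperature, in a buffer free of Tris and other amines, then desalt thoroughly. Check activity or binding of a known ligand afterwards, because lysine labelling can affect the active site. Alternatively, put a tagged binding partner on the tip and use the cleaved kinase in solution, where having no tag is an advantage.

To confirm, run the two samples side by side on a gel. The cleaved one should be slightly smaller, typically by 2 to 3 kDa for a simple His tag, and negative on an anti-His blot. If your construct has a second His tag that survives TEV, check the tube's concentration and whether its buffer contains imidazole, EDTA or DTT, then desalt and retry. Next prep, hold back some uncleaved protein for BLI.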